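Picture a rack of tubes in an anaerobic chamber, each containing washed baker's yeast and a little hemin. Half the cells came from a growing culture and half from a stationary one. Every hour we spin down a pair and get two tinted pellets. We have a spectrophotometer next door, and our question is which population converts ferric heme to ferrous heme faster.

Heme reduced during extraction looks exactly like heme reduced by living cells. Add the customary 40% pyridine to those pellets and your peak grows, most likely from leaking reductants, although that remains unproven.

So rinse the surface gently. Use 10% pyridine in 0.2 M NaOH for one to two minutes, centrifuge, and only then raise the supernatant to 20% pyridine. Keep air out, and rescan to check that the peak stays put. Divide its absorbance at 557 nm by the value after dithionite. Whichever population's fraction rises faster over the hours is your faster reducer.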